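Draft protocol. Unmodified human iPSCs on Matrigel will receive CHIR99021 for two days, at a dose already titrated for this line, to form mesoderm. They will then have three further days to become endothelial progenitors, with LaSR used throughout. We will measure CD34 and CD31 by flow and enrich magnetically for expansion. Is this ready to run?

Comments. Sensitivity to CHIR99021 varies by line, but your titration settles that. A standard medium accompanies a change of fate here, and media can disappoint when moved between methods. LaSR can give poor purity when ETV2 is forced directly in stem cells, where plain DMEM/F12 can do much better. That effect is unexplained and varies among labs, so check it if you ever adopt that method.

Your cells have no forced factor. They pass through mesoderm, the route that LaSR suits, so proceed as written.

1. Give the titrated CHIR99021 in LaSR for two days.
2. Continue in LaSR alone for three days.
3. Run the planned flow analysis, enrich and expand.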